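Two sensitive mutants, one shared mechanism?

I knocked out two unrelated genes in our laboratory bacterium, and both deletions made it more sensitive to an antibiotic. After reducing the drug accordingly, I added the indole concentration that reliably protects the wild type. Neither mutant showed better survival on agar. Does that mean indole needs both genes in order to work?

Best answer: Those matching negatives could have different causes. One mutant might need less indole and the other more, or either might truly be unresponsive. A possible but unproven explanation is that indole both triggers defences and stresses cells, with mutations tipping the balance. The evidence is qualitative and centres on Pseudomonas with ampicillin, so map each mutant independently.

Using antibiotic doses that suppress all three strains about equally, spot dilutions across 0, 0.1, 0.25, 0.5 and 1 mM indole. Duplicate the series without antibiotic. Keep concentrations in separate containers to confine the vapour, and score at one fixed time. For each concentration, work out the log10 drop in viable count caused by the drug. Protection is the drop without indole minus the drop with it.

Where you find none, explore 0.05 mM, 2 mM if the cells tolerate it, and slightly different antibiotic doses. Regrow odd survivors on plain medium and retest them for stable resistance. A mutant that is reproducibly protected anywhere can do without its gene. Only a flat response that complementation repairs supports a requirement, and only over the doses examined.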